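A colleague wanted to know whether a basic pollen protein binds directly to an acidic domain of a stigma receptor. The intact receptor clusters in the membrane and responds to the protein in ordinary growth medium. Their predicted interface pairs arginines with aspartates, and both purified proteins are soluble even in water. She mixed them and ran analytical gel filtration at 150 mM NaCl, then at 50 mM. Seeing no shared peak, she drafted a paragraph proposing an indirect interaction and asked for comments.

The conclusion is premature, because both runs may have contained far too much salt. Dissolved ions screen an interface like this, and the column continually dilutes and separates whatever lets go. A pair that works in medium, perhaps helped by clustering, can need about 5 mM NaCl to survive the column and be mostly apart at 10 mM.

She should dialyze both stocks into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column to match. She should then add a twofold molar excess of the smaller protein, leave the mixture on ice for five minutes, and inject it if it remains clear.

The usual reason for keeping 50 mM is to prevent adsorption, but she can afford to lose unbound pollen protein and wash it off later with high salt. Its disappearance proves nothing. What counts is co-elution on SDS-PAGE, compared with each protein run separately.

These concentrations have limited support, so she should also try 10, 20 and 50 mM. Thermophoresis in the low-salt buffer with 0.05% Tween 20 would check for resin artifacts, although relevance to pollination needs its own test.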